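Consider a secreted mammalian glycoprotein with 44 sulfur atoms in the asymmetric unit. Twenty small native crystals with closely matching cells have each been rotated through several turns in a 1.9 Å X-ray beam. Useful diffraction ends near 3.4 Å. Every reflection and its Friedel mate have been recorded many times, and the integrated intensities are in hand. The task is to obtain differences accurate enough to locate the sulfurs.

Let scaling leave fractional intensity errors e₊ and e₋ in two mates. Since F is proportional to √I,

observed ΔF/F ≈ true ΔF/F + (e₊ − e₋)/2 + noise.

The true term is about 1%, so a 2% mismatch rivals it. Averaging N observations divides random noise by √N but leaves shared bias, so conventional merging can fail at any multiplicity. Therefore, before dropping or adding crystals, give all unmerged data, mates separate, to phenix.scale_and_merge for local scaling and anomalous weighting. Evidence for its advantage is limited, so compare half-set anomalous correlations across programs.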